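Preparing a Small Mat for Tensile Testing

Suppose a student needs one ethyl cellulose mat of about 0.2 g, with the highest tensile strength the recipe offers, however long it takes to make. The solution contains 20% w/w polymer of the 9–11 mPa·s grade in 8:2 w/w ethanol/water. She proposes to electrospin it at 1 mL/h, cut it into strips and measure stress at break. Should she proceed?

The feed rate should follow from the property required. When the goal is bulk output or porosity, staying within the customary 0.1–1 mL/h is costly. This solution can jet irregularly at 10–30 mL/h, yet it spins steadily for short periods at 150 mL/h, and a downward run then delivers about 4 g of porous fiber in ten minutes.

Those fibers are, however, thicker and somewhat weaker than the solid ones formed slowly. The student is selecting for strength and has no deadline, so faster feeding would sacrifice the one property she cares about. Slow spinning brings some beads, but it still gives the stronger material, with fibers about 3.5 μm across.

The ordinary procedure therefore applies. A 22 G needle is mounted 20 cm above the collector in a fume hood, at about 25 °C and 40% humidity, and 15 kV is applied. Collection continues until there is enough material, after which the mat is dried, inspected and cut. She should keep her proposed rate of 1 mL/h.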